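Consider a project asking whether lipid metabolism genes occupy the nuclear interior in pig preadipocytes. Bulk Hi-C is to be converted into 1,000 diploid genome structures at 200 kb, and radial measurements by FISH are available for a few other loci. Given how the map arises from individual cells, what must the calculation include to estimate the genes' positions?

Each nucleus contributes contacts from one arrangement of chromosomes. Nearby loci on a chromosome meet in many cells, but chromosome neighbors vary, so pooling spreads interchromosomal contacts thinly over a vast number of pairs.

In N structures, a pair with probability p is expected in Np of them. A cutoff c therefore discards about N × Σp contacts, summed over pairs with p below c. Moving c from 0.002 to 0.008 costs only two to eight occurrences per affected pair when N is 1,000, but that loss is multiplied across all those pairs. Judging each pair alone overlooks the total.

For simulated human fibroblast Hi-C at this resolution and population size, the loss is decisive: reference radial positions are recovered at 0.002 and distorted at 0.008.

Hence give interchromosomal pairs their own c, and reduce it through successive converged optimizations to about 0.002. The arithmetic cannot show that this helps with real pig data, so also run to 0.008 under identical conditions. Exclude FISH from fitting, and read the genes' positions from the population that predicts it better.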